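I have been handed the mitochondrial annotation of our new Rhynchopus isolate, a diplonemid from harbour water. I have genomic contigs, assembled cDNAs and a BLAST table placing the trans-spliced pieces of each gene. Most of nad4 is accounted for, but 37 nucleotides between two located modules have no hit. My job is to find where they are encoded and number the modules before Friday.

I should extend both neighbouring modules into their genomic flanks before adding a new one. Diplonemid substitution editing often clusters at module ends, where it stops BLAST and makes an ordinary end look like a missing piece. I will take about 50 bases beyond each match, in transcript orientation, and continue without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. Either side, or both, may contribute. If the stretch fits, I will move the boundaries and keep the count. Otherwise, it stays unassigned while I search more widely.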